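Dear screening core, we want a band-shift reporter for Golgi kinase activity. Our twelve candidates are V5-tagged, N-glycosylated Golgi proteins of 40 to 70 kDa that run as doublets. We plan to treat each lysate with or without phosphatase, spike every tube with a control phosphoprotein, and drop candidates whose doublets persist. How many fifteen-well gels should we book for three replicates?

Inactive enzyme would be most people's concern, but your spiked control will expose that.

The count depends more on your rejection rule, which reads one modification through the presence of a bulkier one. Large attachments may swamp a slight mobility difference or cover the site an enzyme must reach. Your candidates' glycans could do either while the control responds normally, so you might discard a phosphorylated candidate in all three replicates. Nobody knows how common this is, as the evidence is slight.

An N-glycoprotein doublet can resist phosphatase and PNGase F singly and still merge when given both, so reject nothing until it has been tested without its glycans. Allow four lanes per sample: mock, phosphatase, PNGase F, and PNGase F followed by phosphatase, all identically denatured and incubated. Keep candidates that phosphatase merges in either setting, noting which would need deglycosylation in the screen. That makes 144 lanes, so book twelve gels, each holding three sets and a ladder.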